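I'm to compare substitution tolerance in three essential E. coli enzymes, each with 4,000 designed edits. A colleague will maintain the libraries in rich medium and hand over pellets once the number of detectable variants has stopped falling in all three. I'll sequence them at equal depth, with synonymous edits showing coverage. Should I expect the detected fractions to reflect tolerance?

I'd be taking "still there" to mean "still works". That flatters a sample whenever failures haven't had time to show themselves. Freshly recovered libraries have this trouble: defective variants linger, probably on spare enzyme capacity, and leave at different rates for different genes. Tolerance then looks too high, by unequal amounts, and some 15 more generations are usually the first remedy.

But that bias needs a dropout still in progress, and my pellets will be taken after it has levelled off everywhere. They already represent the endpoint that extra passaging would seek. So I expect a fair comparison of tolerance in this medium. I'll sequence them as delivered, count substitutions with about ten reads or more, and divide by the number designed.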